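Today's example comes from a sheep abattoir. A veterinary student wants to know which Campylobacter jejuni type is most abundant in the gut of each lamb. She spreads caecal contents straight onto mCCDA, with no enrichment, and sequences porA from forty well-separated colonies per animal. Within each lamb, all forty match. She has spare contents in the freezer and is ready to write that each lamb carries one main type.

Notice the words "well-separated". She sampled only growth that forms pickable colonies. In chicken caeca, picks often miss co-dominant types growing on the same plate, and can all belong to a type making up only about a fifth of direct reads. Lambs need their own check. She should deeply sequence porA amplicons from the frozen contents for abundance, and from whole-plate sweeps, confluent growth included, for culturability. Until then, she has detected one type among forty colonies, which neither establishes dominance nor limits other types in the gut or on the agar.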